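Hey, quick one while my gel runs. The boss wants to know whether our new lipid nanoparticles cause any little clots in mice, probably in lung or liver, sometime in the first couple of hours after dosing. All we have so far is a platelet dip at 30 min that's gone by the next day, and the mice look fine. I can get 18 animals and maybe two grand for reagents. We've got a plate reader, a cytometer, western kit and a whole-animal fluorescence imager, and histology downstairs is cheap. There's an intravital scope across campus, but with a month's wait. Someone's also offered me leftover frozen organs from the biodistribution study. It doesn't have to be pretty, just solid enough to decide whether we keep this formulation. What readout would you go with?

I'd go with histology, staining lung and liver for platelets and fibrin, and collect during the dip, because small clots can clear within hours.

Use six mice for vehicle, six for particles at 30 minutes and six at two hours, at your highest intended dose. Split the vehicles between the two times. Under terminal anaesthesia, draw vena cava blood cleanly into citrate, one part to nine. Skip perfusion, since clots this fresh may be loose enough to flush out. Gently inflate the lungs with formalin through the trachea, and immerse them with liver slices and spleen for 24 hours. Keep the delay to fixation short and equal across groups to control for postmortem clotting.

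Ask downstairs for H&E, fibrin(ogen) and a platelet stain that works in paraffin, such as CD42b, with a known positive block. Count plugged vessels per area, blinded, at three to five spaced levels. Retained plasma also stains for fibrinogen, so set thresholds on the vehicle mice and score only discrete aggregates confirmed by platelet or fibrin-specific staining. Count platelets on your cytometer the same day, and freeze plasma for a thrombin-antithrombin (TAT) ELISA. That kit and two antibodies should roughly fit your budget.

Fibrin-rich plugs with raised TAT would make me reformulate, especially if they persist at two hours. Platelet clusters that clear without fibrin or a TAT rise suggest temporary sequestration, so try a lower dose or slower injection. If both readouts match vehicle, I'd keep it. If only TAT rises, hold off and run a fibrin western on the insoluble tissue fraction, so tie off and freeze a lung lobe and some liver before fixing.

The leftover organs are only worth using for that western if they have matched controls and early time points. If they were perfused, a negative won't rule out loose clots. Whole-animal imaging won't resolve microclots, and I'd only wait for intravital if the results conflict.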